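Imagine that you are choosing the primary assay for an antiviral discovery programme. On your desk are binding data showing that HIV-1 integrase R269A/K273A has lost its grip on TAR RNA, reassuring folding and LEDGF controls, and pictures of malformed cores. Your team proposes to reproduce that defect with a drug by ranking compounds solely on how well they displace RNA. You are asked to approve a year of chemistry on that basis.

That investment assumes the mutant has lost only RNA. However, the same residues bind the host protein INI1/SMARCB1, and this mutant, like K264A/K266A, impairs both interactions comparably. Folding, catalysis and LEDGF controls all miss this. So first measure binding to TAR and INI1 residues 183–304 in parallel, subtract background, and express each as a fraction of wild type. If both fall, the malformed cores support targeting the shared surface, but leave the responsible partner unknown. Carry both assays into the screen, or you may spend the year optimising against the wrong interaction.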